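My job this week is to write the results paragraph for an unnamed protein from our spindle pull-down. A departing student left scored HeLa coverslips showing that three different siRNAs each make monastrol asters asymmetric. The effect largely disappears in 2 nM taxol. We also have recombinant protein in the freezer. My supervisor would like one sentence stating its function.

I am tempted to write "restrains microtubule growth", but would these coverslips look different if it promoted assembly? They might not. Either loss can distort asters in a way that taxol repairs, and three siRNAs only reassure me about the target. Today's sentence is "The protein influences spindle microtubule dynamics in a direction still to be determined."

To go further, I need a regrowth series: an hour on ice, warm medium, and prometaphase spindle volumes from z-stacks. I must include unwarmed cells to see what survived. A lag after knockdown would point towards promotion.

I will also thaw the protein and try 1 µM with 1 mM GTP at 37 °C, using both 2.5–5 µM tubulin, where controls should stay unassembled, and enough tubulin to reveal inhibition. I will read absorbance at 340 nm and look for real filaments. If these results agree with regrowth, they decide the function, whatever the asters suggested.

The precedent for this worry is slight, and other groups' findings vary. I will check our cells with mitotic EB3 tracking before mentioning speed.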